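A biochemist would naturally assume that a protein which stays in water, instead of entering detergent, has no lipid anchor. But anchored proteins can stay behind when they clump, probably because the lipid is tucked inside, and unfolding them sends them into the detergent. Any test that needs an exposed feature can miss a molecule that is present.

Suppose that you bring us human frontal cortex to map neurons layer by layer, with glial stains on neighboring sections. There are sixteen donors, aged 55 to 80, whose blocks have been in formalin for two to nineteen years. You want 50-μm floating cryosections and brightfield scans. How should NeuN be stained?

Your map likewise needs one feature exposed in every sample. The antibody's site stands in for the lipid, and years of crosslinking probably bury it, so older blocks could seem depleted of neurons. Unlike the clumped protein, however, a section may stay blank after an unmasking treatment.

We therefore choose antibodies by their record in equally old tissue, whatever their clonality. Abcam's rabbit monoclonal ab177487, good at one year, can fail from five despite retrieval. Its mouse monoclonal ab104224 can reveal neurons after twenty.

Experience varies among labs, so first send us your longest- and shortest-fixed blocks. We will heat sections for 20 minutes in pH 6.0 citrate and try ab104224 at 1:5,000 for 18 hours. Send fixation dates too, because each stain needs its own adjustment: NeuN, Iba1 and Nissl tend to weaken over the years, whereas GFAP can darken.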